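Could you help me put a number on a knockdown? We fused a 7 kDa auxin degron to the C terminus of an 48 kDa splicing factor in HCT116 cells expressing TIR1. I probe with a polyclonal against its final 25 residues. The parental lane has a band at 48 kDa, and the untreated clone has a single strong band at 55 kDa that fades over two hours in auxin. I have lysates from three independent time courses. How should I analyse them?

Keep your antibody and quantify normally. A tag attached to the tail used as immunogen can abolish binding, which would be a concern if your untreated clone had no band. Yours has one at the native mass plus the tag, so this serum recognises the fusion.

Normalise each 55 kDa signal to loading, staying within the linear range. For every time point, calculate depletion as 1 − (auxin signal / untreated clone signal), then summarise across your three repeats. Include serial dilutions of untreated clone lysate to set the detection limit.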